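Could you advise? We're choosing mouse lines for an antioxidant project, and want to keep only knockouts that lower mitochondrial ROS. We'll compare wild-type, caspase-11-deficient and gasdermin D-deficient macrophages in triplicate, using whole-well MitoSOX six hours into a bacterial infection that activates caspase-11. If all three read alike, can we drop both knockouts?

Your lines differ in whether their cells last long enough to be measured, and cells that stop reporting make a total misleading. Dormant tumour cells in fly larvae can lose their fluorescent label, possibly through reduced transcription, so the tumour looks smaller than it is.

Your wild-type response will likewise look too small, because those cells rupture while both knockouts persist. You could discard exactly the lines you want.

Before deciding, test every line with and without 5 mM glycine, present from an hour before infection until reading. It stops cells bursting but lets gasdermin pores operate, preserving the difference you care about. Check that wild-type lactate dehydrogenase release falls to knockout levels. Keep any knockout that then reads below wild type, and drop a line only if it still matches with lysis equalised.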